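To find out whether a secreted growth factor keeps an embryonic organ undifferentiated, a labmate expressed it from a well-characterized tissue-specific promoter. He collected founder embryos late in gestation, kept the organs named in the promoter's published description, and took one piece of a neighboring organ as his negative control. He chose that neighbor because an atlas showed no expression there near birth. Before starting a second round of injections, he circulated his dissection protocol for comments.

The main weakness is the assumption that the neighbor is negative. A promoter can be faintly active in a related organ's bud and then fall silent. If its cargo maintains progenitors, those cells may persist, multiply and keep secreting. A late wild-type atlas cannot reveal this. With Pdx1 driving FGF10, for instance, expect lung malformation in about half of founders, sometimes confined to a single lobe.

Revise the protocol in this order.

First, identify organs that share the target's developmental origin and can respond to the factor, judging by receptor expression and knockout phenotypes.

Second, stain them at bud stages for the promoter's endogenous gene product, exposing for weak signal.

Third, harvest before birth so that lethal defects are not lost. Inspect and retain every candidate organ from every founder, noting changes in size or branching.

Fourth, sample each lobe or subdivision and record it separately. Spend your effort here, because one convenient piece can be normal while the next is severely affected.

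Fifth, establish local production with transgene-specific RT-PCR and in situ hybridization through several section levels. Protein staining alone cannot locate the source of a secreted factor, and the source may be only a few cells.

Sixth, make nontransgenic littermates the negatives. Healthy-looking regions of transgenic organs might have received the signal earlier.

Finally, tally affected independent founders and co-stain for the cargo and the endogenous protein. Repeated involvement of one organ argues against an integration accident, and abnormal persistence of the endogenous protein suggests that an early population was retained. An effect of frequency p appears at least once in n founders with probability 1 − (1 − p)^n, so five give about 97% when p is 0.5.

The mechanism is inferred from staining, and a promoter fragment lacking repressor elements could contribute. For this construct it remains a possibility, which these steps will test.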